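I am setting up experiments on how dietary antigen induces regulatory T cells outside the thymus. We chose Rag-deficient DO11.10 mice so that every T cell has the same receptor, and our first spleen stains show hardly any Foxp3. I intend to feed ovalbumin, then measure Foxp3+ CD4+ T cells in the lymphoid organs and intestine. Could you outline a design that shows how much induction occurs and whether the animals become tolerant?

Start with the intestines of mice that have had no ovalbumin. Their Foxp3+ fraction can be above wild type, which is roughly 10–30% in lamina propria, despite a Treg-free thymus and spleens like yours. Assuming zero would credit all those cells to feeding. The evidence is narrow and other labs' findings are mixed, so check this locally.

1. **Survey untreated animals.** This matters most. Compare transgenic and wild-type thymus, spleen, mesenteric nodes, small intestinal epithelium, and small and large intestinal lamina propria. Even mesenteric nodes can miss the gut population.

2. **Set up four groups.** Use chow and purified casein diet, each with and without ovalbumin. Start the base diets before weaning if possible. Expect purified food to lower any background without clearing it.

3. **Verify unexpected cells.** Before calling them an artifact, check that they stain with the clonotypic antibody KJ1-26, are missing from the thymus, and decline on purified diet.

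4. **Calculate the feeding effect.** Subtract the untreated mean from the fed mean within each tissue and diet. Do so for absolute numbers as well as percentages, since a large fraction of a sparse population may be few cells.

5. **Judge origin by examining the thymus.** Helios, Neuropilin-1 and Treg-specific demethylation can all make background cells appear thymic. CD101 is more common on them than on wild-type Tregs, but offers only supporting evidence.

6. **Separate conversion from expansion.** Remove existing Tregs using a Foxp3-driven diphtheria toxin receptor, and confirm their loss in the gut before feeding. Alternatively, follow sorted naive Foxp3-negative cells in congenically marked recipients.

7. **Test tolerance directly.** Challenge fed and unfed mice with ovalbumin, for example in a skin inflammation assay. Background Tregs need not protect, whereas feeding can produce a larger, more activated population along with protection.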